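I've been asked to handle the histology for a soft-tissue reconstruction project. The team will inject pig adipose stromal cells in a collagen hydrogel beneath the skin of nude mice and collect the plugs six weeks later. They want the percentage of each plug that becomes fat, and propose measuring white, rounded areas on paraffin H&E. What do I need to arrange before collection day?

I'll reserve fixed, solvent-free tissue for frozen sections and run perilipin and Oil Red O beside identically processed fatty marrow. Embedding everything would remove the lipid permanently.

White areas alone could mislead me. Rat periosteal organoids in Matrigel contain fat-like vacuoles negative for both stains, probably leftover gel, though that's unproven and missed lipid is possible. Whether collagen plugs behave similarly is unsettled, so I should check.

I'll order an antibody recognizing pig and mouse perilipin, stain adjacent sections, and calculate my percentage from vacuoles with both positive rims and lipid.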